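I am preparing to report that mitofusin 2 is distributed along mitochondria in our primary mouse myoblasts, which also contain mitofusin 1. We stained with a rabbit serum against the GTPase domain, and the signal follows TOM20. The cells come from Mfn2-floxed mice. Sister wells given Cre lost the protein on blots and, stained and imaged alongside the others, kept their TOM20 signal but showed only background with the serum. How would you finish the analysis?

Go ahead with standard colocalization and call the signal mitofusin 2. Antisera against conserved domains can recognize paralogs, even when raised in a knockout host that should tolerate them. That matters most when the cells have little target and plenty of a relative on the same organelle. Your Cre-treated wells exclude this explanation, since mitochondrial staining due to mitofusin 1 would have survived deletion of Mfn2. You have no need to quantify both paralogs or adsorb the serum.

Use unsaturated images, and check channel alignment and bleed-through with your usual controls. Set the serum background from the Cre-treated cells and apply it consistently. Make a mitochondrial mask from TOM20, then calculate the fraction of each cell's corrected serum signal within it. Compare that with the fraction of cell area covered by the mask to show enrichment, and draw intensity profiles along several mitochondria to describe the distribution.

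Summarize by independent myoblast preparation, and place the Cre-treated panel beside the main image at identical contrast.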